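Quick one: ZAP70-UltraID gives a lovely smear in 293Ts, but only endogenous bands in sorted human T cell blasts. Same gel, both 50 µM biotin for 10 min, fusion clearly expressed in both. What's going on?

Most likely 50 µM for ten minutes is simply too little for the T cells, where UltraID can need up to 500 µM biotin and hours of labeling. Their carboxylases may compete for the biotin, though that is unproven. Transfected 293Ts also usually make far more fusion than transduced blasts, and both can look clearly expressed on a generous exposure. The 293T smear shows that the enzyme works, and the endogenous bands show that detection does too.

I'd start with 500 µM for 16 hours, alongside 500 µM for 2 hours and 50 µM for both times, using one to two million cells each at 37°C. Keep their normal medium, since biotin deprivation stresses T cells. Include no-added-biotin and untransduced controls, load 20 to 30 µg, and compare the tag signal against a dilution series of the 293T lysate. Rescue by extra biotin points to biotin supply. A much weaker tag signal, with labeling that depends mainly on time, points to enzyme level, so label longer or sort brighter cells. Choose the lowest dose and shortest time that work, as long labeling blurs signaling events, and check viability and CD69.

If you labeled straight after sorting, cell condition is the next suspect. The reaction needs ATP and warmth, so give the cells a night in complete medium with IL-2 first.

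ZAP70 biology could also contribute. Without stimulation it is largely cytosolic and autoinhibited, so add an anti-CD3/CD28 condition during the pulse if you want its receptor-associated partners. That should mainly change which proteins get labeled, though, as even idle ZAP70-UltraID should label itself.

Self-labeling is therefore your quickest check. Reimage the existing blot for longer with the 293T lanes covered, and look near 90 kDa, between the endogenous 75 and 130 kDa bands. A band there suggests the enzyme is active and just needs more time or biotin.

If the smear stays faint, do a streptavidin pulldown from five to ten million well-washed, stimulated cells and blot for the fusion, CD3 zeta and LAT, since useful enrichment can hide beneath an unimpressive lysate lane. If even that is empty after 16 hours at 500 µM, try TurboID, accepting more background from the biotin in RPMI.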